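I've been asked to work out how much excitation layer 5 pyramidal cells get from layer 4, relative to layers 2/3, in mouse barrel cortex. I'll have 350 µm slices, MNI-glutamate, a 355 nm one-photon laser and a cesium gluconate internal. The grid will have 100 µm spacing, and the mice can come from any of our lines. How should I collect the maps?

My stimulus can't choose its targets. It reaches the cells that I want to drive along with cells whose job is to restrain them. Whenever a stimulus starts both a process and a quicker brake on it, the output is only what escapes the brake, and a weak source looks just like a well-restrained one.

Here the quick brake would be parvalbumin (PV) interneurons. They fire first after a flash, and probably stop some excitatory neighbors from spiking. Clamping my cell at chloride reversal won't bring back a spike that never happened. The map will read low, and in this circuit layer 4 appears to lose more than layers 2/3, so I'd understate its share.

I therefore need PV cells quiet during each flash. GABA-A blockers would make the slice epileptiform, so I'll inject Cre-dependent eNpHR3.0 halorhodopsin virus into PV-Cre mice 2–4 weeks ahead and confirm that expression covers the grid. I'll give full-field 593 nm light from 7 ms before to 60 ms after each flash, bright enough to abolish evoked spikes in cell-attached recordings from labeled cells. I'll map every neuron with and without it, compare layers using the silenced maps, and report each layer's silenced-to-control ratio.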